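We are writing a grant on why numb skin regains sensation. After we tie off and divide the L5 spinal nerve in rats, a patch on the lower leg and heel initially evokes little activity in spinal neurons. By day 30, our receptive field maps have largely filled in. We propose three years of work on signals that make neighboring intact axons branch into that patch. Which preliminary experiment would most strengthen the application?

Map the patch before and after cutting L5 a second time. The original cut may not have lasted: axons can leave the stump above the tie and grow around it, restoring sciatic conduction by two weeks and paw contact by three to four. That could fill your maps without any branching by intact neighbors.

At day 30, expose the ligature and examine its ventral surface with a dissecting microscope. Look closely for a nearly transparent strand, even beside a sound knot. Map the fields, free the stump, transect it with all new tissue at the first injury site, and remap.

End with the destructive check. Divide most of the L5 dorsal root into centrally cut filaments of 30–50 µm and confirm that none responds to sciatic stimulation.

Fields that remain are supplied by spared afferents, although that alone does not prove branching. Fields that vanish suggest L5 regeneration, but cutting also quiets spontaneous L5 activity and may change spinal excitability. To corroborate reinnervation, inject paws with DiI just after transection in additional rats and seek labeled L5 neurons at day 30.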